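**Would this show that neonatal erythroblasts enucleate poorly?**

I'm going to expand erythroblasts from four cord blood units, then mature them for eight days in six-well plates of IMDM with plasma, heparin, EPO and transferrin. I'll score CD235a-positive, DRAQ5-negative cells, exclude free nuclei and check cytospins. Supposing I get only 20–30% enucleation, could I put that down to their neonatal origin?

**Best answer**

The usual objection is that expelled nuclei inflate the denominator, but you are excluding them. My concern is that you would be judging what a cell type can do from a single environment. Such a measurement reflects both the cells and their surroundings, and cannot tell you which is holding things back.

Your one environment is IMDM, where adult erythroblasts also give about 20–30% on day 8. Your figure would probably understate the cord cells' ability, and you might propose a developmental defect that isn't there.

The base can restrict terminal differentiation, and adding 10% plasma doesn't make up for it. With adult cells, human plasma-like medium (HPLM) roughly doubles day 8 enucleation and gives more cells, for reasons nobody has identified. This rests on one laboratory's work. HPLM also supports cord-derived cells, though you'll need to measure their gain yourself.

Divide each unit between IMDM and HPLM at equal density, giving both 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum. Feed on days 3 and 6, and score on day 8. For any claim about neonatal origin, run adult cells alongside in both bases.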